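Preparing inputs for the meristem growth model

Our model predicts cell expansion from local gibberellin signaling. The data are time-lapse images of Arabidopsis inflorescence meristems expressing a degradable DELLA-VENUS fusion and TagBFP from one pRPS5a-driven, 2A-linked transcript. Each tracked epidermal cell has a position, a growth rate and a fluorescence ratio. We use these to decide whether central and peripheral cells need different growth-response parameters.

1. Image a matched nondegradable line under the same conditions before fitting anything. VENUS/TagBFP drops centrally in this design even without a degron. Raw values can make slow-growing stem cells seem to receive a strong signal and ignore it, creating a false difference in responsiveness.

2. Scale each control meristem to its peripheral median, so that plants are comparable. Align centers and primordia, then average matched positions to obtain B(x). Keep bins small, because wide ones blur the dip.

3. Divide each sensor ratio R by B(x), and supply C − R/B(x) as signaling, with one constant C above all ratios. Subtraction makes greater degradation read as greater signaling.

4. Bootstrap whole plants from both lines and refit each time, since baseline uncertainty carries into the parameters.

5. Compare corrected and uncorrected fits. A need for separate central parameters that vanishes after correction may reflect only the reporter.

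6. Label the correction as unvalidated, because it assumes equal multiplicative bias in both lines. If no control exists, postpone conclusions about central responsiveness.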